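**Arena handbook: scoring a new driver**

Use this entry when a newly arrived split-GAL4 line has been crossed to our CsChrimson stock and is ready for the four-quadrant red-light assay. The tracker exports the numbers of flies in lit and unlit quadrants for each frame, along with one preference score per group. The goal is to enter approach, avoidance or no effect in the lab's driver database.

Most people first test scores against zero, which confuses light preference with neuronal effects.

1. Cross both empty hemidrivers to our effector, because these controls can favor red light even when empty GAL4 controls don't.
2. Interleave them with your line, matching rearing, retinal and illumination. The attraction is sparsely documented, so our baseline needs measuring.
3. Report your line's mean minus the control mean, with a confidence interval, because subtraction removes the shared preference.
4. Record reliably negative differences as relative avoidance, even for raw scores of zero, because aversion can cancel attraction.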